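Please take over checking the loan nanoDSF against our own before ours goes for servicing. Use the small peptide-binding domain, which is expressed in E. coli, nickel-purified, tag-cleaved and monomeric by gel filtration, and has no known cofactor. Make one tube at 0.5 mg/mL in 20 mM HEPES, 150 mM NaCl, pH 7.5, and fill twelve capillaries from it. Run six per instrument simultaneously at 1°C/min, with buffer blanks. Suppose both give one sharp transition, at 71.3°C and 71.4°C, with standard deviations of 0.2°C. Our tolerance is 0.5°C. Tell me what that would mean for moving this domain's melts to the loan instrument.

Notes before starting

What I need to know is whether a melting temperature for this domain on the loan instrument can stand in for one on ours. The difference would be 0.1°C. With six capillaries each and standard deviations of 0.2°C, its standard error is about 0.12°C, giving a 95% interval of roughly minus 0.2 to plus 0.4°C. All of that sits inside our tolerance. These are technical replicates from one tube, which suits a comparison where only the instrument should vary.

Could the fluorescence be reporting something other than unfolding? A small domain may have few tryptophans, so a bright contaminant could contribute more than its share. But this is purified, monomeric protein with no known cofactor, and the blanks cover the buffer. Any peptide carried through from E. coli would shift both sets equally. A weak signal or an overloaded detector could distort the curve, but would hardly give the same sharp, tightly repeated transition through two sets of optics.

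The apparent midpoint could also depend on aggregation or on the HEPES becoming more acidic as it warms. At 71°C the pH will be noticeably below 7.5. However, concentration, buffer and ramp rate are identical, and simultaneous runs remove sample ageing. Those effects bear on whether this is a true equilibrium value, which we don't need it to be.

That leaves agreement at only one temperature. The heaters could match near 71°C and diverge at 40°C, which might matter for a much less stable protein. We're only moving this domain, though, and even a peptide shifting it by several degrees would need an implausibly steep calibration error to use up the margin.

If the numbers come out as described, I'm confident the instruments are interchangeable for this domain's melting temperatures within our 0.5°C tolerance. I'll run the comparison as written and, on that result, report that its melts can move to the loan instrument with the same settings, no offset and no further testing.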